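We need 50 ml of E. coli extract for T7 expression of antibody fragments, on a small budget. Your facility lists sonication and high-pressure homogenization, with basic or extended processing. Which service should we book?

Book high-pressure homogenization with basic processing. For 50 ml of extract you will need roughly 50 g of wet cells, which a homogenizer breaks evenly in one or two chilled passes. Sonicating that much means many portions and more risk of overheating, so it is best kept for small pilots.

Check that basic means lysis, clarification and freezing, and that extended adds a run-off incubation and dialysis. T7 expression in BL21 extracts generally works well without those steps. They are worth paying for if you need native E. coli promoters or isotope labelling, or are using a strain that benefits from run-off.

Ask for BL21 Star (DE3) grown in 2×YTPG, induced with IPTG to supply T7 polymerase and harvested near OD600 3. Have the extract prepared without DTT and flash frozen in single-use aliquots.

Spend the savings on disulfide formation, which is more likely to limit your fragments. Treat the extract with about 50 µM iodoacetamide for 30 minutes at room temperature before use, then add 4 mM oxidized glutathione, 1 mM reduced glutathione and roughly 5 to 10 µM DsbC to the reaction. Express at 25 to 30°C, titrate magnesium once per batch, and judge by antigen binding as well as soluble yield. If the fragments aggregate, lower the temperature and try the chaperone FkpA or Skp.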